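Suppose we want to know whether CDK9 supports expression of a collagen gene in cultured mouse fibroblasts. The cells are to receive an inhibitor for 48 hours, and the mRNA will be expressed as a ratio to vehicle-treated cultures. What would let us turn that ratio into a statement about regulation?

An mRNA's abundance reflects its history of synthesis and decay. A late ratio therefore reliably gives the initial direction only if the response has held. Suppression can lapse, as polymerase II phospho-Ser2 recovers in flavopiridol-treated zebrafish larvae, so we must measure phosphorylation. Transcripts can also rebound under continued suppression, as MCL1 does in seliciclib-treated colon cancer cells, so we need early RNA too. Fibroblasts need checking for each. Hence, measure both within hours and at 48 hours, against time-matched vehicle. Where they conflict, provisionally take the direction from the earliest sample with reduced phosphorylation.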